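Organoid growth assays are meant to show what a cytokine does to intestinal tissue. Add low-dose interferon gamma straight after breaking the organoids up, however, and fewer establish, though recovered fragments tolerate that dose. By an unknown mechanism, recent injury changes the apparent drug effect.

Likewise, drugs that stall ribosomes are used to preserve their protein contacts, but heavy treatment can diminish a contact's signal, probably by provoking a shutdown of translation initiation. Both assays end up reporting how cells respond to being prepared.

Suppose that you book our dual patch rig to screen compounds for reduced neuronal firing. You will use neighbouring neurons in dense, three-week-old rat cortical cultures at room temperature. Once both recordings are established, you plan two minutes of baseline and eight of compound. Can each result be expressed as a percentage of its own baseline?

That denominator comes from freshly handled cells. Patching stands where fragmentation and stalling stood above, and its aftermath would be assigned to your compound. Approach and sealing mechanically start a calcium wave, after which responding neighbours give roughly 25% more evoked spikes. This fades within 5 to 10 minutes, so an inert compound could look inhibitory.

We advise normalising only to a baseline begun 10 minutes after the latest seal, counting afresh after any further approach. Allow this for cell-attached logging too, and even with bath-filled pipettes or constant input resistance. Give vehicle and compound recordings identical delays, and book 20 minutes per pair, plus patching time.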